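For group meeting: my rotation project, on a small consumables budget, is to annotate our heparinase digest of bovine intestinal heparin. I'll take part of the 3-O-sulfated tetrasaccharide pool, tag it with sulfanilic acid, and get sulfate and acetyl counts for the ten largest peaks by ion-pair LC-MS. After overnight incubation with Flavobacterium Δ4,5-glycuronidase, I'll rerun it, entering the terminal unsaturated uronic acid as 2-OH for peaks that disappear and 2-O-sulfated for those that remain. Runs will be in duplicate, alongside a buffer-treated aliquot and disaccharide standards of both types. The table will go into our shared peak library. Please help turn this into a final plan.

A peak that disappears is fairly easy for us to read. The glycuronidase requires an unsulfated 2-position, the buffer aliquot exposes degradation overnight, and the same run should show a trisaccharide 158 Da lighter. The sulfanilic acid sits at the reducing end, so it is unlikely to interfere. Sulfate loss in the source could lower our counts, but those ions would coelute with their parent and be recognizable.

A peak that remains tells us less. It could carry a 2-O-sulfate, or it could be a 2-OH compound that the enzyme handles poorly. Our pool is selected for 3-O-sulfation, and in some members that sulfate may sit on the glucosamine directly beside the terminal acid, where it could obstruct cleavage. We can't be sure it does, but ordinary disaccharide standards only show that the enzyme works on easy substrates, and duplicates would repeat the error. Total sulfate counts won't help either, since the competing structures are isomers. We would risk putting a misplaced sulfate into a library that others trust.

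Could we weigh the terminal residue instead? Mercuric acetate removes unsaturated uronic acids through their double bond, with or without a 2-O-sulfate, so the mass lost tells us which was there. It needs careful handling and mercury waste collection, but should cost less than buying another enzyme.

So we'll run the digest as planned and enter 2-OH for peaks converted to the expected trisaccharide. We'll then treat a desalted portion of the digested sample with about 35 mM mercuric acetate at pH 5 for 15 minutes at room temperature, remove the mercury on cation-exchange resin, and rerun it. Survivors that lose 238 Da go in as 2-O-sulfated, and those that lose 158 Da as 2-OH. Any we can't pair unambiguously with a product go in as "glycuronidase-resistant, 2-position unassigned."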